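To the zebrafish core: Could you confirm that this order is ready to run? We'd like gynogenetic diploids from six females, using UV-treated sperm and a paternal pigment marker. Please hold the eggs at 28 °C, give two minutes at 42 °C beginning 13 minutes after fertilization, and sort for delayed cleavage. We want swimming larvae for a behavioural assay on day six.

Reply: Your order checks that the manipulation took, whereas your assay needs animals that came through it well. When a harsh step lands amid quickly changing stages, several timings can be effective without being equally harmless.

At 13 minutes the pronuclei are still approaching each other, and heat is poorly tolerated. Many embryos would pass our sort and then develop abnormally, leaving you short of good larvae.

We suggest starting at 18 minutes. Fusion is finishing then, prophase hasn't begun, and for about two minutes tolerance peaks, though no one knows why. Since that moment may shift locally, we'd first split several clutches among starts two minutes apart, from 12 to 24, with your 13 included. We'd score shape at one day and swim bladders at six. The evidence for better larvae is modest and more per egg isn't assured, so we'd record counts at every step.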